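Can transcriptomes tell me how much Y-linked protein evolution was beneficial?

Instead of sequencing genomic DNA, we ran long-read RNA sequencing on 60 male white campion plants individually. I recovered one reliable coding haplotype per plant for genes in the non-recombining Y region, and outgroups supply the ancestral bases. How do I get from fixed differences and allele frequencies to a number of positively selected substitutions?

Most people would keep variants at 15–75% derived frequency and apply the McDonald–Kreitman estimate: replacement divergence minus silent divergence × R, where R = replacement polymorphisms/(silent polymorphisms + 1). However you read the haplotypes, though, a Y-linked sweep fixes its mildly damaging passengers too. The evidence for that sits above 75%, and removing it tends to credit those passengers to positive selection.

Let the spectrum decide. Compute R for rare (under 15%), middle and common (over 75%, unfixed) variants. For each possible carrier number i, multiply i by its variant count, then average within classes, zeros included. Call these averages WA for replacements and WS for silent changes. You need three contrasts:

- D1 = R(rare) − R(middle).
- D2 = WA(middle) − WA(common).
- D3 = 2WA(common) − WA(middle) − WS(common) × R(overall).

If D1 stays clearly positive when you bootstrap haplotypes, and your original estimate is positive, hitchhiking is likely: pool middle and common variants. With D1 around zero, D2 negative and D3 positive, clonal interference makes middle alone preferable. Very negative D2 without positive D3 overrides D1 and suggests background selection, so consider asymptotic extrapolation.

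Show both windows, remembering that demographic change is untested here.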